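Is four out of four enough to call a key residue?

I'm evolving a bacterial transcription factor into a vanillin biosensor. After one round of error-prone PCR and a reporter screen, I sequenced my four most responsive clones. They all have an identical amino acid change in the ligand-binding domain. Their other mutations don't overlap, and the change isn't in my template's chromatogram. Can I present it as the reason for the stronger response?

You could end up crediting a change that most of your poor responders have too. Chromatograms can hide variants below about 15–20%, and such a variant can sweep a library during PCR or cloning. Nonoverlapping extra mutations don't exclude that, because they can be added to copies that already have the shared one.

Go back to your unscreened library, plate it with just the plasmid antibiotic, and sequence four or so colonies without looking at their reporter signal. The fraction carrying the change gives a rough starting frequency, f. Your result would occur by chance with probability f^4, or about two times in three if f is 0.9.

If the random colonies have it, call it likely background and look harder at the other mutations. If they don't, that is encouraging, but four picks miss a variant at 20% about two times in five, so read more before reporting enrichment.

To call it a key residue, make the single mutant in a verified, colony-purified parent and compare their vanillin responses in fresh transformants.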